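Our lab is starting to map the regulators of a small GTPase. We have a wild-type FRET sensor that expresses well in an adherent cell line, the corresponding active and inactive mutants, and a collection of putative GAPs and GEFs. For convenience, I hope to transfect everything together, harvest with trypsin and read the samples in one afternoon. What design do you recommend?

Split the collection in two, because GAPs and GEFs need opposite starting points. A trypsin harvest can by itself take a sensor from near its ceiling to its floor. That would conceal your GAPs while making your GEFs easier to see.

Begin with a pilot, since this behavior is known for overexpressed TC10 in one cell line and may not extend to yours. Read the wild type and both mutants, attached and detached. From the background-corrected acceptor/donor ratios, find the wild type's position in each preparation as (R − R_inactive)/(R_active − R_inactive). You want roughly one for GAPs and roughly zero for GEFs.

If your sensor behaves like TC10, leave the GAP samples growing on a coated surface and measure them there, by microscope or bottom-reading plate reader. Require a known GAP to lower the ratio before you accept any negative. Trypsinize the GEF samples and look for a rise in suspension.

Run both arms against sensor alone in three or more independent transfections. Hits show altered activity in cells, without proving direct action.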